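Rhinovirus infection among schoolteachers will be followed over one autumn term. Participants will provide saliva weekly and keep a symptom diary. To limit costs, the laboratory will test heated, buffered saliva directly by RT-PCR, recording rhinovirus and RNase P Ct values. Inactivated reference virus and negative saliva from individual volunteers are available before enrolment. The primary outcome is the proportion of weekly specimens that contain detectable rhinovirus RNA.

The main safeguard for this outcome is to keep sediment out of the reactions. Vortexing at plating, although customary, can add several cycles to Ct, probably by introducing inhibitory solids. Infected weeks could then be counted as uninfected.

Specimens will be held at 95 °C for 30 minutes, cooled unopened and mixed with one volume of 2× TBE-Tween. They will then remain upright and still at room temperature for no less than five minutes. Each reaction will receive 5 µL from above the sediment and 15 µL of master mix. No tube will be agitated between wells, and accidental disturbance will restart the wait. Spinning will not replace standing unless separately validated.

This handling rests on thin evidence from a different virus, and laboratories do not all agree, so a qualification stage will precede enrolment. The positivity threshold will be fixed from our standard curve and detection limit. Every primer set will be checked in saliva, whatever its performance on purified RNA. Three dozen negative salivas will each receive inactivated rhinovirus at roughly a million genome copies per mL before heating. They will not be pooled, since that would mask variation among people. Replicates taken after mixing and after settling will be compared on detection rate and on D, the observed Ct minus the expected Ct. Apparent fold loss will be calculated as 2^D, assuming full efficiency. Wells that never amplify will count as misses.

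Some viral signals are expected to disappear despite settling, even with normal RNase P. Neither that control nor specimen appearance will therefore certify a negative. Doubtful specimens will have a separate aliquot spiked and tested. Failure of that spike, or a negative from a symptomatic teacher, will lead to extraction or a swab, since additional dilution or heating cannot be relied upon. The final proportion will be reported as a possible underestimate, alongside the miss rate from qualification.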